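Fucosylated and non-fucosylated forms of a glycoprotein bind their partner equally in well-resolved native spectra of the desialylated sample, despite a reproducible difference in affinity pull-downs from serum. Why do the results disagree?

My first suspect is the desialylation, because the two experiments tested different molecules. Fucose may matter only when sialic acid is present. Core fucose may work by positioning the glycan's sialylated tips, so it can survive sialidase yet lose its effect. This depends on the protein and even the genetic variant, and fucose may instead simply accompany the sialylation or branching that really drives capture. Repeat the pull-down using purified protein with and without sialidase. If the preference disappears after treatment, sialic acid is involved, and the desialylated spectra cannot stand in for the intact protein. If even untreated purified protein shows no preference, look to serum components.

Check saturation too, since that costs almost nothing. Native MS usually runs at micromolar concentrations, where forms with quite different nanomolar affinities are both fully bound. If your bound fractions are high, reduce the partner until only 20 to 50% is bound and compare bound/free ratios within each spectrum.

Alternatively, the pull-down may be reporting something other than equilibrium affinity. Washing selects for slow dissociation, while serum supplies competitors and bridging proteins, including lectins. Shorten the washes, include beads without partner, and spike purified protein into depleted serum to separate these effects.

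Finally, intact mass pools core and antennary fucose at every site, so an effect at one position can be diluted out. Glycopeptide analysis of input and eluate will reveal this, and also avoids confusing two fucoses with one sialic acid, which differ by only 1 Da.

If the disagreement survives these checks, measure enriched, still sialylated glycoforms by SPR in physiological buffer to obtain both affinity and off-rate.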